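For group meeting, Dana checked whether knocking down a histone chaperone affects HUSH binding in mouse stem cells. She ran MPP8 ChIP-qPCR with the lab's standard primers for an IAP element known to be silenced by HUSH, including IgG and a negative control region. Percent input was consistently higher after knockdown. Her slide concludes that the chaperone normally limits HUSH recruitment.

**Review.** The conclusion goes beyond the measurement. MPP8 also occupies TRIM28-bound LTR elements independently of HUSH, so recovery at this genuine target could increase while the complex leaves.

Dana should immunoprecipitate the defining subunit, TASOR, preferably endogenously tagged, from both control and knockdown cells. She should add amplicons for TRIM28-free HUSH targets, confirm TRIM28 status by ChIP, and compare log2(knockdown/control) of percent input for both subunits within each TRIM28 class. Falling TASOR means HUSH loss, whatever MPP8 does. Meanwhile, her slide should claim only increased MPP8 binding.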